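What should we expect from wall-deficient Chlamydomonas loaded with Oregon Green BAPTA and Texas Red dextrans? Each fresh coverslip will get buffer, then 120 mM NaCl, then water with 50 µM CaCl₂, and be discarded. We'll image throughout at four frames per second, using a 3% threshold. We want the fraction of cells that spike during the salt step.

Your sequence gives opposite stresses to a cell missing part of its surface, and such a cell may detect one but miss the other. Indeed, for reasons still unproven, wall-deficient strains tend to stay flat in near-water, so measuring hypo-osmotic spikes calls for walled cells.

That silence can only mislead you if the water step contributes to your result. Yours comes after the interval being scored, and no cell is reused. Whatever happens in water cannot change a spike already recorded in salt.

Go ahead with your strain. Expect most cells to give a single spike, perhaps four in five, though strains may vary. Count those above your threshold for two consecutive frames during the salt step.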